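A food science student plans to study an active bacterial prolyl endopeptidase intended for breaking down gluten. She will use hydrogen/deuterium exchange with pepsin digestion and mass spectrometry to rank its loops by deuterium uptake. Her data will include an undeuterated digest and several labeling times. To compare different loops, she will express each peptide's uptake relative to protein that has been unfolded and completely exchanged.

Question 1. Why might one completely exchanged sample be too few?

A peptide can be corrected for back-exchange only if it is detected in that sample. Human prolyl oligopeptidase, kept in 6 M guanidine near neutral pH, loses specific peptides bearing proline and alanine. The evidence is a passing report that leaves the amount unknown. The enzyme may cut itself, although aggregation and altered pepsin digestion remain possible. The effect isn't established for her bacterial enzyme, so she should test for it, as with any active protease.

Question 2. What should she do at the bench?

She should prepare one tube with an active-site inhibitor and a solvent-matched partner without it, trying the inhibitor before the denaturant first. KYP-2047, a reversible covalent inhibitor, is workable for the human enzyme, but she must confirm that her choice inhibits hers. There is no established dose in guanidine or assured degree of rescue, so she judges the dose by the peptides recovered.

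Both tubes need reductant and the same deuterium fraction as her time points. She can hold them for 3 hours at 25 °C in 6 M deuterated guanidine at pD 7.4. She then quenches and runs them like the time points, for instance at pD 2.5 with 2 M guanidine and 20 mM DTT after mixing. Finally, she compares each with the undeuterated digest, looking for her enzyme's target residues in any absent peptides.

Question 3. Which tube supplies each value?

The uninhibited tube supplies them all if nothing is missing from it. Otherwise, the inhibited tube supplies whichever peptides it brings back. The catalytic peptide comes from the uninhibited tube, provided it survives, because the human enzyme's catalytic peptide goes undetected after labeling with a covalent inhibitor bound, and her control might behave similarly. Where both tubes lack a peptide, she should examine inhibition and sample handling, report its uptake uncorrected, and leave it out of the corrected ranking.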